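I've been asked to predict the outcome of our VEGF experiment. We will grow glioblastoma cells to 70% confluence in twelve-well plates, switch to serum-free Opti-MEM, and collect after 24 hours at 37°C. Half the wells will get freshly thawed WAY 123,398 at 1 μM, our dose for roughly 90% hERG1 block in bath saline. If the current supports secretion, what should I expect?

That percentage belongs to a different fluid from the one the cells will be in. Whenever I carry a working concentration into a new mixture, I know how much I've added but no longer how much is acting. Some might be bound, and some might decay.

Which of those happens here, if either, isn't known. What is known is that this blocker loses much of its strength in warm Opti-MEM inside 15 minutes, so neither a fresh aliquot nor leaving out serum protects me. I should expect little or no fall in VEGF even if the current matters. An effect is more plausible from about 5 μM, with perhaps a halving near 40 μM, though our line may differ.

Before treating any flat result as evidence, I need block measured with drug that has sat in our medium. I'll test 1 to 40 μM on clamped hERG1 cells, comparing fresh saline, 15-minute medium and medium from 24-hour cultures, plus a drug-free control. The secretion doses will run up to one that still blocks strongly after a day, with a second blocker to check specificity. A null at an unverified 1 μM goes down as inconclusive.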